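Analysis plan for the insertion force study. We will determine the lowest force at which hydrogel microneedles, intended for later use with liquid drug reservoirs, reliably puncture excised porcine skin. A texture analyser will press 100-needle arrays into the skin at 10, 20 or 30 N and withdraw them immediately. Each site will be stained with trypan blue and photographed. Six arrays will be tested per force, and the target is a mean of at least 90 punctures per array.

The outcome will be the number of stained punctures per array, with the array as the unit of replication. An assessor unaware of the applied force will count the spots after surface dye has been wiped away. We will plot every count and report the mean and its 95% confidence interval at each force.

Low counts will remain in the analysis. In a permeation experiment, an array left beneath PEG 400 under a light, loose weight can end up outside the skin, and its zero should not count against the drug. That is a reason to inspect such cells and to try a clamped grid over a spacer. Here each array is withdrawn at once, and nothing depends on its remaining in place during delivery. A site with few punctures is evidence of poor insertion, which is what we are measuring.

We will therefore use the texture analyser without an added restraint, analyse all eighteen arrays, and select the lowest force whose mean reaches 90 punctures.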